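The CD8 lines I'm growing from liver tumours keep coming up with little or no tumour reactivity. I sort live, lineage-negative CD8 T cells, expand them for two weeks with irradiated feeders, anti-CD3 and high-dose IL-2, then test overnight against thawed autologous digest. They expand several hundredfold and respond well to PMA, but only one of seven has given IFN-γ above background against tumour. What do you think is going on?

My best bet is that you're expanding bystanders. The PMA response only shows that the cells can make IFN-γ. In order of likelihood:

1. Reactive cells are rare and get outgrown. Liver tumours contain many virus-specific and MAIT cells, while exhausted tumour-specific clones expand poorly. Sort CD39+CD103+ or PD-1-high CD8s and expand them separately in several small pools, with the remainder as a comparator.

2. The digest is a poor target. Thawed liver digests often contain few live tumour cells. Check tumour content and HLA class I, remove dead and CD45+ cells, and try 100,000 targets at 1:1. If they survive culture, pretreat with IFN-γ for 24 hours and wash thoroughly.

3. The assay misses small responses. Rest the lines for one to two days in little or no IL-2, then use ELISpot or CD137 staining, with class I blockade to confirm specificity.

Test the targets first, since that needs no new patient. Pulse digest with a viral peptide, wash, and add HLA-matched T cells specific for it, using the CD45-depleted fraction so leukocytes can't do the presenting. A good response points back to your lines. TCR sequencing before and after expansion will then show whether the dominant CD39+ clones were lost.

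If those clones won't grow, express their TCRs in healthy donor T cells and test those.

If your lineage cocktail includes CD14, you may also be discarding CD8s that have picked it up from myeloid cells. Their frequency varies and their tumour reactivity is uncertain, so stain CD14 separately at the next sort and grow any CD14+CD3+CD8+ singlets as their own pool.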